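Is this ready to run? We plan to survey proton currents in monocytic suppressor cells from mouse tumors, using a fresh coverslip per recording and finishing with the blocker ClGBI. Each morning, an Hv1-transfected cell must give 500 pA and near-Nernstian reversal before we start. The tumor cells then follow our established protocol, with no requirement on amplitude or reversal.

Most people would ask about lingering blocker, but you add it last and change coverslips.

What caught my eye was a fixed pass mark in a study of weak signals. A standard drawn from strong examples removes faint genuine ones, leaving a sample that looks too strong. Monocytic suppressor cells often give under 100 pA, and leak drags the apparent reversal of their tiny tails toward zero, so your morning standard would probably fail many valid ones.

For that to happen, though, they must actually be judged by it. Yours never are. The standard only decides whether the rig and solutions are working, and it is applied to a transfected cell, where large currents and measurable tails are reasonable expectations. It cannot favor one tumor cell over another. Keep the 500 pA and reversal requirements for the morning check, and run the survey as written.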